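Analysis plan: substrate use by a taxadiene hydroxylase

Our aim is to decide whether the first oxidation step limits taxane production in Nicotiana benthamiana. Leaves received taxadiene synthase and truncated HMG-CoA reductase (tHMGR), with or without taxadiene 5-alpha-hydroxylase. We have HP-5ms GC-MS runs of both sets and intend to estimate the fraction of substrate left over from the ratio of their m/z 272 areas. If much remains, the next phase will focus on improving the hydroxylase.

Run leaves expressing only tHMGR before calculating any ratio. This enzyme elevates a plant metabolite that elutes just ahead of taxadiene and shares ions 272, 257, 122 and 107. It could pass for unused substrate and make an efficient hydroxylase look poor. Search full scans of the control and both sample sets for its additional ions at 218, 203, 175 and 147, especially on the peak's rising side. Where they occur, separate the compounds chromatographically and calculate the ratio from taxadiene only. Without that separation, draw no conclusion about the bottleneck.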